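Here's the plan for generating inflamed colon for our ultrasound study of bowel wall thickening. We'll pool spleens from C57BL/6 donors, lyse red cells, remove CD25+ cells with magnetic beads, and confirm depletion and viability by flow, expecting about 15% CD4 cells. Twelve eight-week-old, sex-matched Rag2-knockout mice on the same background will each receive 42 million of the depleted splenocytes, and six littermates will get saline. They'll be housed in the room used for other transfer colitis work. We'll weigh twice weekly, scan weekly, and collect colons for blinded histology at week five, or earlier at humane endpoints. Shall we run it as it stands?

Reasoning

How many CD4 cells does each mouse get? Fifteen percent of 42 million is 6.3 million. The usual colitis transfer uses about 0.4 to 0.5 million naive CD4 cells. So this is over ten times the usual number.

Does anything else worry me first? The matched background makes graft-versus-host disease unlikely. The room already hosts transfer colitis work, so its flora is probably permissive. Five weeks is early, but workable if disease is brisk.

Will more cells make it brisker? I doubt it. This model depends on a few T cells expanding hard in an empty host, driven by gut bacteria. Half a million cells need almost four doublings just to match this inoculum. Millions arriving together compete for cytokines and antigen. Each divides less, and fewer should become aggressive effectors. The accompanying CD8 cells fill the space further.

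Does CD25 depletion at least remove the brakes? Not fully. Some Foxp3 regulatory cells carry little or no CD25. If they are 2 to 3% of the remaining CD4 cells, each mouse gets roughly 125,000 to 190,000. That is around the number that can protect against a standard transfer. They can regain CD25 in the host, and a clean CD25 stain would miss them. Their share is small, but slower effector expansion should help them keep up.

So I think there is a substantial risk of well reconstituted mice with mild or absent colitis at week five. I am moderately confident of this, and it would leave little wall thickening to measure.

I would not run it as it stands. I would give each mouse 0.4 to 0.5 million purified CD4 cells that are CD45RB high and CD25 negative. I would also let weight and scans set the harvest, allowing up to about eight weeks with the same humane endpoints.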